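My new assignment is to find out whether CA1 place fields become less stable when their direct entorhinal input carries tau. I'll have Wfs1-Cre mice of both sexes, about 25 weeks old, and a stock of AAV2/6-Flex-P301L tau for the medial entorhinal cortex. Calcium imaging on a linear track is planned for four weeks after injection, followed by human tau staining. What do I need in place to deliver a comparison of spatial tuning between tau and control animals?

Where tau goes in these mice depends on how deep the injection is. At AP −4.85 and ML +3.45 mm from bregma, DV −3.3 gives heavy CA1 labeling with the dentate gyrus mostly spared, while −3.7 gives dentate tau and less in CA1. I can't count on Wfs1-Cre alone, then. If I go deep, unstable fields might reflect trouble arriving through the dentate and CA3, and my calcium traces wouldn't tell me which route was responsible.

Perhaps some ventral Wfs1 cells also contain reelin and project to the dentate, or perhaps Wfs1-negative stellate cells express the construct. Those are untested ideas, and I'd pick −3.3 under either.

I'll start with a handful of animals split between the two depths. Each gets 700 nl at about 3.3 × 10^11 genome copies/ml, with a reporter to show placement. At week four I'll stain for HT7, Wfs1 and reelin.

I also need in situ hybridization for human MAPT, because the very pyramidal cells I'm imaging express Cre and could make tau from stray virus. I'm looking for obvious mRNA at the injection site and in only about a twentieth of tau-positive CA1 cells. That would argue that most received their tau by transfer, although a few direct expressers would still be there.

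If the dentate lights up, I'll go back to the entorhinal source cells. Wfs1-positive cells mean I check whether I landed too ventrally and reset to −3.3 if so. Wfs1-negative cells mean no more surgery until I've checked how specific the line and virus are.

I should expect subicular, cortical and thalamic tau as well, so I won't describe this as confined to CA1. I'll also keep the four-week endpoint, since I don't know that the pattern lasts longer. Once CA1 is labeled, the dentate is mostly clear and CA1 mRNA is scarce, I'll inject the imaging cohort at −3.3.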